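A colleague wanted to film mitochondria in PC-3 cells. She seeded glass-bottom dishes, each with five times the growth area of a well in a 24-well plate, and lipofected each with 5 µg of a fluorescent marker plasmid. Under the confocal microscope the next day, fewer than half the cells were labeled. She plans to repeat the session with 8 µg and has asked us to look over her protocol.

Her next attempt should use much less DNA. PC-3 cells take up plasmid readily, but they also mount an interferon response that probably suppresses its expression. Her dose may already be well past the optimum, and a tenth as much could label a clear majority of cells.

She should prepare triplicate dishes with 5, 2.5, 1.25, 0.5 and 0.25 µg, giving every dish the same lipid volume. Scaling by area suggests 13.75 µL of Lipofectamine LTX for 250,000 cells. She should not replace the missing plasmid with empty vector, which is also foreign DNA and might cancel the gain, although that is untested.

At 24 and 48 hours, she should score the labeled fraction, brightness and live cell count in randomly chosen fields at fixed microscope settings. The dose to keep is the lowest on the plateau that is still bright enough to film.

The evidence comes from one line, reagent and reporter, so her marker needs this check. Any improvement could also reflect better complexes at the higher lipid-to-DNA ratio.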